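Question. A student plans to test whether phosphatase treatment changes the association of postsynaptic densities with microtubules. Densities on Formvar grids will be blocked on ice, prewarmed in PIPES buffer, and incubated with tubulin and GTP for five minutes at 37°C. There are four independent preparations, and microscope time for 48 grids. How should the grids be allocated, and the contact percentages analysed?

Model answer. Every percentage will be measured on a support that is assumed to contribute nothing. Yet a large area of weakly attractive material can compete with a true binding site, and replication does not average away the resulting bias. Bead pull-downs illustrate this: certain inhibitors of protein binding adsorb to the resin, and are missed even though they work in solution.

Here the film may retain microtubules, adding accidental contacts to both groups. Association would be overstated, and an effect of phosphatase could be obscured.

The preparation must therefore change before the grids are allocated. Formvar blocked only on ice can be sticky at 37°C, and plain buffer does nothing to mask it. Replace the prewarming with 15 minutes at 37°C in 10% goat serum containing 1:100 protease inhibitors, followed by a rinse.

Spend twelve grids first on sample-free controls, four each unblocked, cold-blocked and doubly blocked. The unblocked set should confirm assembly, and the doubly blocked set should carry hardly any microtubules. Otherwise, prolong the warm block and retest. Then give each preparation three treated, three untreated and three latex-bead grids, all blocked at both temperatures. Analyse the four paired differences between treated and untreated densities, reporting the bead rate as the remaining background.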